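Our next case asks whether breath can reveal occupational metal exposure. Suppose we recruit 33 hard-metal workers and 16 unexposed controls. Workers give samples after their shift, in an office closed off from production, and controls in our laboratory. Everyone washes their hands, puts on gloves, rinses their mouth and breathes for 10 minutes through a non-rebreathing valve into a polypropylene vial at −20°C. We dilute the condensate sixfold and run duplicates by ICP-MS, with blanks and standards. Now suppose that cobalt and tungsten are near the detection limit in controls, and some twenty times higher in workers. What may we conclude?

ICP-MS counts cobalt and tungsten in the vial whatever their origin, so each step needs considering as a source or a sink. The valve, vial and diluent are common to both groups, and the low controls show that they add little. Adsorption to polypropylene or incomplete dissolution of carbide would lose metal and tend to shrink the difference. Dilution raises the effective detection limit, which makes the twentyfold ratio imprecise but cannot create it. Washing, gloves and rinsing remove the most direct sources of carryover.

The inhaled air does differ between groups, and a non-rebreathing valve does not filter it. As a rough estimate, if the detection limit in undiluted condensate is 0.05 micrograms per litre, a worker's millilitre contains about a nanogram of metal. Ten minutes of breathing moves about 100 litres of air. If a few percent of inhaled dust both escapes deposition in the airways and is caught in the vial, the office would need several tenths of a microgram per cubic metre to explain the whole signal. A closed-off office might plausibly hold hundredths, while production air can hold micrograms or more. Office air is therefore more likely to be a minor contributor than the whole explanation, although an open door or dusty overalls could narrow that margin. Reagent blanks would miss this contribution, whereas sampling a few controls in the office would measure it.

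The likeliest reading is that condensate cobalt and tungsten reveal occupational hard-metal exposure and clearly distinguish these workers from controls. The joint rise fits the composition of the dust they handle. The result does not establish lung dose or injury, or separate that day's exposure from retained metal, and twenty times the concentration does not mean twenty times the exposure. Quantitative use would require the office check, pre-shift samples and comparison with personal air monitoring.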